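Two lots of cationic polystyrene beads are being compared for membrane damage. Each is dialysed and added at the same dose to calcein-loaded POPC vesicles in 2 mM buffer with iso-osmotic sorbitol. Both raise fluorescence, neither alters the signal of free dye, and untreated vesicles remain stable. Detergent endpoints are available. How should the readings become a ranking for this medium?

Escaping calcein loses its self-quenching, so the rise above untreated vesicles, F − Fblank, is proportional to the dye released. Detergent gives the largest possible rise, FTriton − Fblank. Divide the first by the second and multiply by 100.

Had NaCl balanced the dye, this percentage could hide a joint effect of salt and particles, as happens with citrate-stabilised gold, and would call for a non-ionic repeat. Sorbitol is already non-ionic, so that concern does not apply. Rank the lots by percentage release at a common time.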